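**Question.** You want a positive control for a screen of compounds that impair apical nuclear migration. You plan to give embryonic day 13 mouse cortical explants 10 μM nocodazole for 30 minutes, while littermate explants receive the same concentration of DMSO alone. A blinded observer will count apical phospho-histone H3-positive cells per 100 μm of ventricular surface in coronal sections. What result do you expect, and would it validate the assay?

**Model answer.** Solvent toxicity is the obvious concern, but both groups receive equal DMSO. More troubling is that the count is divided by a property of the treated specimen. Whenever a treatment can move the reference, a ratio can change while the thing of interest stays put. Protein interaction screens suffer from a related error: dividing by expression can overcorrect, so abundant true partners score poorly because their divisor is large.

Here the divisor is surface length. Microtubules keep progenitors tall and narrow, and without them the wall can thin and its apical surface lengthen 1.2–1.3-fold. I therefore expect lower density, but a fall of about 20% could occur with no change in mitotic number. We might approve an assay for migration that had detected only spreading.

Laboratories differ on this effect, so I would measure it. I would trace the apical surface between the same landmarks before and after treatment, then divide the treated after/before ratio by the vehicle ratio. Each treated density must be multiplied by that factor before it is interpreted. Any remaining deficit, probably a small one, is compatible with impaired migration, but I would confirm blocked arrivals by live tracking before adopting the control.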